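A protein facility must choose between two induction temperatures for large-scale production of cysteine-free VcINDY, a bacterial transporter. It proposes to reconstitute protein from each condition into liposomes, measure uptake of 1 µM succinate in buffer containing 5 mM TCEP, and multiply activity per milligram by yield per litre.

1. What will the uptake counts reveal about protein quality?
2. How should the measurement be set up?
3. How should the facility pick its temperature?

1. Uptake counts reflect the buffer as well as the protein, and 5 mM TCEP, a reducing agent, abolishes succinate transport by cysteine-free VcINDY in liposomes. Both preparations would therefore appear worthless, whatever their quality.
2. Leave out TCEP, reduce it to 0.5 mM, or replace it with 0.5 to 5 mM β-mercaptoethanol. All three retain full transport. Treat both preparations identically, since these reductant doses can enhance uptake.
3. In the corrected buffer, subtract protein-free background and multiply initial rate per milligram by yield. Scale up the condition giving more activity per litre.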